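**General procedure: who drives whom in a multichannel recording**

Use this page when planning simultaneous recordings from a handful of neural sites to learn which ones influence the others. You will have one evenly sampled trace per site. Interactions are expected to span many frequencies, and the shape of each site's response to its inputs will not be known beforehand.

1. Run partial mutual information on mixed embedding (PMIME), treating nonzero scores as links, because these responses may be nonlinear.
2. Compare with surrogate-tested partial directed coherence (PDC). Alone, PDC can mislead: one driver's two quadratic couplings give it many false links in a five-channel simulation, where PMIME stays largely accurate.
3. Count both methods' errors on simulated data resembling yours, with and without quadratic links. Labs' results conflict, and how widely the effect applies is unsettled.
4. Keep PDC for linear links if it passes both versions. Otherwise, prefer PMIME, reporting the network as unresolved if neither passes.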